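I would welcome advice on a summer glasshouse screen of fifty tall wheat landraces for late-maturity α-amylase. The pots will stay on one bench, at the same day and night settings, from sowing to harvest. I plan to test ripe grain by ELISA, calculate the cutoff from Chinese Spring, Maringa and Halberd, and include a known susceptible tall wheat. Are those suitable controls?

Yes, they suit this experiment. The time to question those three is when summer-grown plants receive a cool shock during grain development. They can then produce the enzyme themselves and push up any cutoff built on them. Laboratories differ on that result, so people running such screens should compare shocked and unshocked controls for themselves.

Your plants will have one temperature regime throughout, which leaves no shock for the standards to respond to. Your entries are also all tall. Susceptible tall wheats express late-maturity α-amylase without induction, while these standards stay low, and that is how tall material was traditionally classified.

Randomize the controls among the landraces, harvest each pot when ripe, and take sound, unsprouted grain. Assay controls and entries together, with the susceptible tall wheat confirming that the screen picks up expression. You have no need for a second treatment or extra semi-dwarf controls. Calculate the cutoff from Chinese Spring, Maringa and Halberd as you intended, and flag the landraces above it.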